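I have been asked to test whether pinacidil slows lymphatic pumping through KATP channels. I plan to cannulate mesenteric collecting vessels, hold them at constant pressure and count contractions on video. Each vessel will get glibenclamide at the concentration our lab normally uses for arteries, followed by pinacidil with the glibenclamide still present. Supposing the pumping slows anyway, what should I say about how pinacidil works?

I'd be tempted to say it acts elsewhere, but I would be assuming that a borrowed dose keeps these channels shut. That assumption can fail with Kv7 drugs. A standard 10 µM of XE991 removes only about half of cloned Kv7.3/Kv7.5 current, and 10 µM retigabine then raises the rest above baseline with no other target needed. Kv7.4 hardly comes back at all. Even those results vary by lab, and whether my drug pair does anything similar in lymphatics is something I have to measure.

I'll patch a few lymphatic muscle cells near their usual voltage, under conditions giving measurable KATP current. I need that current in vehicle (Iv), in glibenclamide once it has finished falling (Ix), and with pinacidil added (Ir). Ix/Iv tells me what escapes block, and (Ir − Ix)/(Iv − Ix) gives a handy recovery score, with one meaning fully restored. Doses and timing must match the vessel experiments. Faster pumping in glibenclamide would not prove complete block.

If current returns, I'll keep KATP as my candidate. If it stays virtually absent while pumping slows, I'll start testing other targets.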